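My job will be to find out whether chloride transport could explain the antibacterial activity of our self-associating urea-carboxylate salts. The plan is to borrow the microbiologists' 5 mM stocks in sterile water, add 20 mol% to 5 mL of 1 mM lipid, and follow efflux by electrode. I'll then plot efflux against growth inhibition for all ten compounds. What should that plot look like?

I'd be testing a mechanism with self-assembling compounds in a formulation inherited from a different experiment. A substance of that sort can fail one assay from a particular stock while still being capable of the activity in question.

For these salts, plain water can give no significant electrode signal where DMSO gives modest efflux. My points might all sit at zero transport, and I'd be tempted to rule out ion movement altogether. That would go too far, especially as some such salts transport from 95:5 water/ethanol in a pH-gradient assay. Why the outcomes differ isn't known. Nor do all labs find the same thing, so I can't forecast the plot without checking.

I'll ask for solids and make my primary stocks at 5 mM in neat DMSO. For 20 mol%, 200 µL goes straight into the stirred vesicles. That is about 4% solvent, so I need a 200 µL blank, and I'll only go higher if the blanks stay tight. I'll run the borrowed water stocks at that dose on the same vesicles, since they are what the bacteria receive, and add 95:5 water/ethanol for a few compounds. Every water negative will then have a DMSO result beside it, and I'll plot the sets separately, marked with stock solvent and concentration.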